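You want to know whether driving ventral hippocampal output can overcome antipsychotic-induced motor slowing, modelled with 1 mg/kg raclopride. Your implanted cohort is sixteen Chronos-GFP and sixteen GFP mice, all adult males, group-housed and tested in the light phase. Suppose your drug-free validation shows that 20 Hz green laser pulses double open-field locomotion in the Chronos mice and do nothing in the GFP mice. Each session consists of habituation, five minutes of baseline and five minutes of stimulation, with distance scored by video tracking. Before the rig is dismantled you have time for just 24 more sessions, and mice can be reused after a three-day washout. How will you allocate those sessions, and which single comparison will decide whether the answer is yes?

The validation already shows that stimulation increases locomotion without drug, and it provides an undrugged baseline for every mouse. What remains unknown is whether stimulation works under raclopride, so new vehicle sessions would mostly buy information I already have.

It is tempting to spend everything on Chronos mice and compare stimulation with baseline. But stimulation always comes second, while raclopride levels are changing and the arousal from handling and injection is fading. Movement could rise or fall between those periods without any contribution from the hippocampus.

The laser also warms tissue and produces a visible flicker. Neither moved the GFP mice before, which argues against a large artefact. However, an animal slowed by dopamine blockade can sometimes be roused by a sensory cue that adds nothing to normal exploration. Drugged GFP mice would account for both that possibility and the drift over time, so they deserve half the sessions.

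The tether adds drag, which may matter more to a slowed mouse, but both groups carry it. Sex, housing, light phase and familiarity with the arena are also shared. Raclopride at this dose could push baseline movement close to zero, which makes percentage changes unstable, but absolute distance avoids that. Reuse offers little, since I have more mice than sessions, and repeated drug exposure in the same arena can strengthen catalepsy.

I would therefore test twelve randomly chosen Chronos mice and twelve GFP mice once each, all on 1 mg/kg raclopride and all receiving the laser. The deciding comparison is the change in distance from baseline to stimulation in Chronos versus GFP mice, and a clearly larger increase in Chronos means yes. I would interleave the groups at a fixed interval after injection, and confirm slowing by comparing their baselines with their validation records. I am fairly confident this would reveal a substantial rescue, though it could miss a small one. A positive result would show that stimulation can drive movement despite the drug, without establishing that it reverses the drug's own mechanism.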